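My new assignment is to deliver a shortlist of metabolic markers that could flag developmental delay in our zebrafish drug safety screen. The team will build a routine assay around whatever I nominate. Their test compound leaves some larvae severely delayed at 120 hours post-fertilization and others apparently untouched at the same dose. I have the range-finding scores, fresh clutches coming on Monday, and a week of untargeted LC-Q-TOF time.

A marker of delay has to distinguish delayed larvae from normal ones that received the same dose. If I compare treated pools with control pools, I could hand over mere markers of exposure and never know it. The shortlist therefore depends on keeping one scored larva per sample.

I can probably afford that, since one larva can deliver the filtered feature count of ten on a sensitive instrument. Not every lab finds this, so my first run will compare one, two and ten, and only a clear loss will persuade me to pool.

I will then take 8–12 individually housed larvae per condition, covering both appearances, and extract each freeze-dried animal in 500 µL of 80% isopropanol. Leftover controls become the pooled technical reference. After filtering, I will divide intensities by the batch reference median and then by the same-clutch control median.

Features that track delay within a dose become my candidates. I must tell the team that these could reflect general toxicity, and could either cause the delay or follow from it.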